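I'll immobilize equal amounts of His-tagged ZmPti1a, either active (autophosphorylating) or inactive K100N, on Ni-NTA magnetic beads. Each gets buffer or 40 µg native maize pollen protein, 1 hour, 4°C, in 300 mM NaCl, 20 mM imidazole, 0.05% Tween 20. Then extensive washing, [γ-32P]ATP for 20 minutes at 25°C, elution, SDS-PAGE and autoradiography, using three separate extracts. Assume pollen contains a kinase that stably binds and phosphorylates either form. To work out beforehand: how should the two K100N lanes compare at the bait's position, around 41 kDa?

K100N cannot label itself, so any phosphate it gains must come from another kinase. On your assumption, that kinase binds during the cold incubation, survives washing and is next to its substrate when the labelled ATP arrives. Soluble ATP and most phosphatases from the extract will have been washed away.

If this gave you a wrong answer despite good controls, the likeliest hidden step would be capture by the beads themselves. A pollen kinase could stick to Ni-NTA and label itself or another retained protein near 41 kDa. The buffer lane would still be blank and the active bait would still label, so neither would expose the mistake, and all three extracts could reproduce it.

For that to explain the result, however, enough active kinase would have to remain from only 40 µg of protein after binding in 300 mM NaCl, 20 mM imidazole and detergent, followed by extensive washing. Its main labelled product would also have to migrate with the bait. Faint background bands are plausible, but a dominant one at exactly that position is unlikely, especially when the bait is probably the most abundant substrate on the beads. Beads without bait, incubated with extract, would check this directly, but the possibility doesn't change the prediction.

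Expect little or no signal at about 41 kDa for K100N with buffer, and a clear radioactive band there for K100N with pollen extract, with equal bait staining in both lanes. That difference reflects phosphorylation by the retained pollen kinase. Active ZmPti1a should be labelled with or without extract, which makes the K100N pair your cleaner comparison.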